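In haploid yeast carrying synthetic chromosome XII, inducing genome rearrangement with daughter-specific Cre recombinase and selecting on 8% ethanol yields many colonies with no detectable rearrangement, even when the uninduced control is blank. This method, SCRaMbLE, recombines engineered loxPsym sites. Counting every survivor as rearranged overstates its yield. Only about a quarter show changes by PCR. PCR misses some rearrangements, but sequencing finds none in most PCR-negative colonies checked.

These colonies may come from mother cells or Cre mutants that escape recombination. Why they grow only after induction is unknown.

To check your selection, retest about 20 random survivors on the stress beside the parent, and compare their PCR products across loxPsym sites.

- If tolerance disappears, tighten the selection.
- If nearly all are changed and still tolerant, continue and confirm the clones you keep.
- If many look unchanged, sequence several of those. If they prove rearranged, improve the PCR panel. If they are clean, add reporter selection or genotype every candidate.

If you need the overall rearranged fraction, start with p + (1 − p)q, where p is the fraction changed by PCR and q is the rearranged fraction of randomly chosen, sequenced PCR negatives. Report counts and uncertainty.

To enrich for rearrangements, select simultaneously for tolerance and a heritable reporter of Cre activity. Use a strain requiring uracil and leucine. At the HO locus, place URA3 and LEU2 convergently, without start codons, between oppositely oriented wild-type loxP sites. One upstream promoter and start codon should initially drive URA3, so that inversion lets cells grow without leucine. Induce estradiol-activated Cre from a HIS3 plasmid with 1 µM estradiol, trying 8 hours first. Select for three days on leucine-free medium with 8% ethanol.

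Expect few colonies. In this strain, most or all reporter-selected colonies are rearranged, with or without ethanol. The reporter records only Cre activity, so genotype those you keep. Before attributing tolerance to a rearrangement, map it by backcrossing and recreate it in the parent.

Whether the problem extends to other stresses, synthetic chromosomes, ploidies or Cre promoters isn't established, so run the check there. With synthetic chromosome III, put any reporter on a plasmid, because HO holds an essential tRNA gene in those strains.

If you only want a tolerant strain, picking survivors and confirming stable tolerance is enough. If sequencing confirms a rearrangement in every clone you keep, skip the reporter. Otherwise, call survivors candidates until you have genotyped them.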